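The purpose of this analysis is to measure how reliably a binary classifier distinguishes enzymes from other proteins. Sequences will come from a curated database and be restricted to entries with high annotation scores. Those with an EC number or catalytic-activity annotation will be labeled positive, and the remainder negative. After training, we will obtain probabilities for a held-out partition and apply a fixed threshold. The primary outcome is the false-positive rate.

Interpretation will follow an audit of the negative class, because abundant annotation does not guarantee that catalysis appears in the two labeling fields. If a fraction c of negatives are enzymes and the model flags a fraction s of them, a true rate f will appear as (1 − c)f + cs. When f is small, a few percent of hidden enzymes can double it.

Every negative will be graded from its current record by ordered rules that ignore predictions and first address pseudoenzymes, inhibitors and noncatalytic subunits. The grades will be enzyme (explicit EC, reaction or catalytic Gene Ontology annotation), likely enzyme (name, family or tentative evidence), nonenzyme (a recognized noncatalytic role and no catalytic evidence) and uncertain (inadequate or conflicting evidence).

We will compare size, mean probability and proportion flagged across held-out grades. Concentration of calls in the enzyme grades will be read as evidence of label error, although annotations cannot replace assays. The pooled rate will be accompanied by the nonenzyme rate, both including and excluding uncertain entries.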